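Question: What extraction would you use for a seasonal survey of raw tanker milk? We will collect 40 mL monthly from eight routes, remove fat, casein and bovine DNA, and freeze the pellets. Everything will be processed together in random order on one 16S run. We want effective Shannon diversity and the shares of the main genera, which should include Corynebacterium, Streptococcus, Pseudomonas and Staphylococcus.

Best answer: Batch effects are the standard objection to seasonal surveys, but processing everything together deals with them.

Notice, though, that you are comparing the contents of containers that differ in strength. Whatever opens least is counted least, however reproducibly. Protein chemists meet this when a reagent aimed at the inner face of a transporter seems feeble, simply because little crosses the cell membrane until detergent lets it through.

In milk, the obstacle is probably walls that outlast bead-beating. Which genera suffer has to be learned by experiment: beads alone can favour Corynebacterium, reduce Staphylococcus and Streptococcus, and lower diversity, without hurting amplicon yield. You could understate a seasonal rise in streptococci and have no warning.

I would digest before beating. With the PowerFood kit, resuspend in 450 µL Solution MBL containing 100 U mutanolysin and lysozyme (25 µg/mL final is reasonable). Hold at 37 °C for 30 minutes. Add 10 µL proteinase K at 12.5 mg/mL for 30 minutes at 55 °C, heat at 70 °C for 10 minutes, then beat and purify.

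This may not hold in every lab, as published results are mixed, so split one milk into replicates with and without enzymes. Also compare mild and vigorous beating on intact cells of all four of your genera in known proportions. Choose the setting that best recovers those proportions, which need not be the harshest.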